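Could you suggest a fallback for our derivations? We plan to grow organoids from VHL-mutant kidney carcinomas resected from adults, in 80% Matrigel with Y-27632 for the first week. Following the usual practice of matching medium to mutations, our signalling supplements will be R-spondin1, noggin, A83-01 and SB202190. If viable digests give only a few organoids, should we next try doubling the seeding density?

Before changing density, consider that your recipe rests on predicted needs. Whenever selection is designed by inference, a wrong prediction can remove something the desired cells require and retain things that serve their competitors. Seeding more cells leaves that imbalance in place.

Your list lacks EGF, presumably because VHL loss makes cells secrete related ligands. Nevertheless, adult renal carcinomas nearly always need it supplied, and we don't know why. Meanwhile, R-spondin1 and A83-01 are generally dispensable for them but help any normal kidney in the digest. You might write off perfectly cultivable tumours, and the few organoids you got would not necessarily be cancer.

Add EGF at 50 ng/mL and take out R-spondin1 and A83-01, preferably on your first attempt. Seed about 20,000 cells per 40 µL dome. Alongside, give several tumours and their adjacent normal tissue a complete medium and a set of single-factor dropouts. Count at two weeks, relative to each sample's complete-medium control. The tumour wells will tell you what can go, and the normal wells which of those omissions should work in your favour.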